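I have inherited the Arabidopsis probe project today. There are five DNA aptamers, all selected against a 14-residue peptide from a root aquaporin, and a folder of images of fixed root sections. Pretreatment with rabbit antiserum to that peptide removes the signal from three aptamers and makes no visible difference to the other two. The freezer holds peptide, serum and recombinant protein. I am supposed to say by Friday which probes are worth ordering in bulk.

My first impulse is to cross off those two, but that assumes the rabbit made antibodies along the whole peptide. An epitope can be just seven or eight residues, so there is room for a second that the rabbit ignored. Aptamer selection would not share that bias, and extra serum would not fill the gap.

So can these aptamers bind peptide that an antibody is already holding? I'll load protein A beads with the antiserum, wash, and give half of them 3 µM peptide for an hour. Three washes matter here, because only antibody-bound peptide should remain. Both halves then get 1 µM aptamer for an hour, one candidate per tube. After three more washes, I'll elute in 0.15 M NaOH, neutralise with equimolar HCl and run qPCR. Copies with peptide divided by copies without should clearly exceed the ratio for a blocked aptamer if there is a separate site.

That won't tell me what they stain in roots. For that I'll premix 250 nM aptamer with 12.5 µM recombinant protein and stain with the mixture. The signal should fade while an unrelated aptamer's holds. I'll confirm by pull-down from root homogenate and an antibody blot, and ask about a knockout line, which would be stronger evidence. For now, both are unresolved.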